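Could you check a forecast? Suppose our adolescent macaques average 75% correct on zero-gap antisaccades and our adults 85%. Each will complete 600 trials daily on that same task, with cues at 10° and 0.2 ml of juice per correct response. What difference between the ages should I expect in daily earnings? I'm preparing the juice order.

You are comparing groups through an average that merges several kinds of failure. That misleads when the total is taken to measure just one of them. Antisaccade accuracy blends capture by the cue, lapses of the rule and response timing, so adolescents could appear worse at resisting a glance merely by responding sooner. Labs report mixed results here, and a claim about inhibition would need checking against curves of accuracy by cue-to-saccade time.

Your question, however, concerns juice earned on an unchanged task. An error forfeits 0.2 ml whatever caused it, so ordinary percent correct is exactly what you need. Expect 450 rewards, or 90 ml, per adolescent and 510 rewards, or 102 ml, per adult. Budget 12 ml more per adult each day.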